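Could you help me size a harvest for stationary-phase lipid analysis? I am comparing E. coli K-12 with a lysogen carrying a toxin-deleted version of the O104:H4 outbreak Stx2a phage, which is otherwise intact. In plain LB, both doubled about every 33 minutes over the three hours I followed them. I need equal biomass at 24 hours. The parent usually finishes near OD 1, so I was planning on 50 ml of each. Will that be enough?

Run a full 24-hour pilot before choosing volumes. Lysogens of this phage can crash early in stationary phase to roughly 10-30% of the parent's final OD, apparently through spontaneous induction. Your deletion derivative probably does too, though that is untested. Calculate 1 − final/peak OD, and compare phage-to-chromosome qPCR ratios between the exponential starter and final whole culture. If OD falls while the ratio soars, scaling up would just collect more survivors and membrane debris. Harvest both strains before the decline, or try glucose minimal medium and repeat both checks there.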